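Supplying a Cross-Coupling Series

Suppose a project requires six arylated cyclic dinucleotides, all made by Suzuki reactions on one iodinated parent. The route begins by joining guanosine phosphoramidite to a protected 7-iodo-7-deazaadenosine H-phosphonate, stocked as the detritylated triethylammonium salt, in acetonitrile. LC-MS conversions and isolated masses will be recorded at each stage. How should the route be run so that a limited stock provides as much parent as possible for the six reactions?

The supply depends on the first coupling. Used directly, this salt dissolves and couples poorly, even with ethylthiotetrazole or extra pyridinium trifluoroacetate. Exposure to detritylation conditions makes it more soluble and gives usable coupling, although it has no trityl group to lose.

Begin the route, therefore, by stirring it in dichloromethane with water (10 equivalents) and 6% dichloroacetic acid (about 9 equivalents) for 10 minutes. Add pyridine (about 18 equivalents), concentrate, and dry by three evaporations from anhydrous acetonitrile. Couple the unwashed residue without adding an activator.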